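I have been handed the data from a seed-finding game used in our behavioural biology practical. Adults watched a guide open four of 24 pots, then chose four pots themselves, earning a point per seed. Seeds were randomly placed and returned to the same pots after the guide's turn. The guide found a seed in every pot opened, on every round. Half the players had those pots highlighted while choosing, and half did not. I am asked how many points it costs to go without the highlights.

The guide never opens an empty pot, which settles my approach. Had there been failures, I would classify players first, since hiding a demonstration can push some adults into copying everything, and their repeated failures resemble forgetting in a mean. With these demonstrations, though, an exact copy earns full marks, so switching to copying cannot produce a deficit. I will go ahead with the standard analysis, averaging each player's points per round and reporting the difference between the two groups with its confidence interval.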